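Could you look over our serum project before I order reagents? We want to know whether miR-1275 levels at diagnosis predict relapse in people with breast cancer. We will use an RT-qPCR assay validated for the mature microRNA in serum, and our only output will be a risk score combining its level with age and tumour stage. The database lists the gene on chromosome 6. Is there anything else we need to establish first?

You can go ahead with that assay. The complication with miR-1275 arises when someone deletes its gene or assigns its reads to a locus. Like miR-4466, it also matches transcribed ribosomal repeats that older references mostly leave out. Whether these contribute mature RNA is unsettled, and in MCF-7 cells the RT-qPCR signal disappears when the chromosome 6 gene is removed. Labs report differing results, so anyone making a knockout should search a complete assembly and measure what remains in their own cells.

Your only output is a risk score, and a marker's predictive value does not depend on knowing which locus made it.

Standardise serum collection and storage, and screen for haemolysis. Add an extraction spike-in, include blanks, and distribute samples across plates with the operator blind to outcome. Normalise as your validated protocol specifies. Fix the model beforehand, then test in independent patients whether adding miR-1275 improves on age and stage alone. Order the reagents and leave source mapping out of the project.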